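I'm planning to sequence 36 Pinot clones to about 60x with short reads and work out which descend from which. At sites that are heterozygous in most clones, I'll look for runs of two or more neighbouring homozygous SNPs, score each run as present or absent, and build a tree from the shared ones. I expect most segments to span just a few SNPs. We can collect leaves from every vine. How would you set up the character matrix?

Build the main matrix from segments carrying at least ten SNPs, and keep smaller ones in a candidate table. In hybrid yeast, homozygous tracts below that size, particularly those of two or three SNPs, sometimes include calls that the line's own spores contradict, despite deep, carefully mapped reads. Tracts of ten or more stand up. The diploid genotypes could be wrong, or some markers could be aligning badly in diploids and spores alike. If your vines behave similarly, a branch could rest on calls that won't reproduce.

Ten is borrowed from one yeast hybrid and pipeline, so test its fit to grapevine:

1. Build trees with minimums of two and ten SNPs.
2. Sanger sequence about ten short segments and a few long ones, favouring those behind conflicting branches. Include a carrier and a clone that retains the ancestral heterozygous state.
3. Restore each short segment that is confirmed, since the filter also removes real ones. Validate a larger set before relaxing it generally.

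Publish the tree from long and confirmed segments with the threshold stated, and collapse branches supported only by candidates.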